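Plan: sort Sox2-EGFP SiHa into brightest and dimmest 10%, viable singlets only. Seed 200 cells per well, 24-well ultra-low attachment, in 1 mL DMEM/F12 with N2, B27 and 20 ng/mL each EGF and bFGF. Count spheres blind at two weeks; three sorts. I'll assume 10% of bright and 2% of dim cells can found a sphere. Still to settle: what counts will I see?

My count will respond to any floating cell mass large enough to be called a sphere, so I need to ask whether each one represents a founder. If it does, 200 cells at 10% gives 20 spheres, and 200 at 2% gives four.

Could clumping give the same picture? If the fractions had equal founding ability, I would expect similar counts unless the bright cells were much stickier. To create this gap, they would need to assemble about sixteen extra sphere-sized clumps per well. I am starting with sorted singlets at 0.2 cells per microlitre, and once they settle over roughly 2 square centimetres, there is about one cell per square millimetre. Neighbours are therefore dozens of cell diameters apart, with no adhesive surface to crawl across. Some will drift together, but a 100 µm ball holds very roughly a hundred or more cells, so even one would use up much of the inoculum if it formed without division. Aggregation alone cannot plausibly supply the counts.

I also wonder whether growing spheres could fuse and hide the difference. That can happen over two weeks, particularly if swirling gathers them in the centre, and it would cost the bright wells more. However, twenty spheres would have to collapse into about four to erase the gap. At this density, in plates left largely undisturbed, I would expect only occasional mergers and a slight undercount.

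On the stated assumptions, I expect about 20 spheres per bright well and about four per dim well, a roughly fivefold difference in each of the three sorts. Sampling alone will put most bright wells between about 12 and 28 and most dim wells between about one and eight, with an occasional empty dim well. The plan is sound as it stands.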